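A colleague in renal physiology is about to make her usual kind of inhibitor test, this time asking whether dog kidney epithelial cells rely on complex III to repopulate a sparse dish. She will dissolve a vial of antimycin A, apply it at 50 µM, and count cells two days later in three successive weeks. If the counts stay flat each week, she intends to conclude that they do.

**Review:** Three weeks of agreement would show repeatability for one vial, which falls short of implicating complex III. In rat cardiomyoblasts, this dose arrests growth with some antimycin A lots and largely spares it with others. Lot equivalence in kidney cells is an open question, so she should not rely on it. I recommend keeping her schedule but including three lots from different suppliers in every run, alongside solvent controls and in a single serum batch. She should present the counts lot by lot before assigning any arrest to complex III.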